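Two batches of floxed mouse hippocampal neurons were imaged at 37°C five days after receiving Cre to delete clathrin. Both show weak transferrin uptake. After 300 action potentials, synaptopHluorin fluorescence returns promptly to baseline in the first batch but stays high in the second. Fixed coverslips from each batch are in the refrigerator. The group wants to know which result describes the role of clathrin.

The batches were matched by day, which leaves residual clathrin unknown. Call that fraction c. Cultures lose protein at different speeds, so c can differ. Uptake, T(c), is already low near c = 1/4, whereas retrieval, R(c), remains almost intact there and collapses near 1/8, even at 37°C. Low T is thus compatible with either outcome and cannot certify adequate depletion.

Hence measure c = (Cre-cell staining − background)/(untransfected-neighbor staining − background), and plot T and R against it before inferring independence. Evidence varies between laboratories, so verify these thresholds with a daily series reaching c ≤ 0.1.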